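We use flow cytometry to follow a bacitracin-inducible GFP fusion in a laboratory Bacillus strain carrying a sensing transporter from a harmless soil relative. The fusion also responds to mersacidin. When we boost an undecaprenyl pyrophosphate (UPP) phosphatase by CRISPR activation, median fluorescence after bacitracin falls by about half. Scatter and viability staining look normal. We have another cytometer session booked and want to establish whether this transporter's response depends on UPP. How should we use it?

Spend the session on dose series for both antibiotics. A surplus of phosphatase can halve a reporter's output for reasons unrelated to target sensing, and viability stains will not reveal that.

Bring the parent, the activated strain, a deletion of the main UPP phosphatase and its complement. The deletion may be your clearest test, because accumulated UPP should let less bacitracin form the same amount of complex.

Cover zero through the plateau where subinhibitory doses allow, and sample at one early time after GFP has matured. Plot the raw medians first. Then convert each series to y = 100 × (median − minimum)/(maximum − minimum) and fit y = 100/(1 + (EC50/dose)^h) for the half-maximal dose EC50 and steepness h. Use an extra sum-of-squares F test to compare shared and strain-specific EC50 values.

Look for a sideways shift with bacitracin that is missing with mersacidin and with a related sensor. That supports UPP dependence. If all responses merely shrink, the effect is general.

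The approach has not worked consistently across labs, so make sure your complemented strain regains parental sensitivity.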